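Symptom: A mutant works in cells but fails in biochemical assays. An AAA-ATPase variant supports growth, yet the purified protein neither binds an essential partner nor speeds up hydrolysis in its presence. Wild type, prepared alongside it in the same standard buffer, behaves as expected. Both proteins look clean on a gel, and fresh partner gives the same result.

Possible cause: Purification without nucleotide can make some variants appear inactive and others misleadingly normal. Adding ATP just before the assay does not reliably reverse this.

Action: Restart from cells. Purify wild type and every variant twice, once without added nucleotide and once with 1 mM ADP from lysis onwards, keeping everything else constant. Assay at equal final ADP and compare within each condition.

Interpretation: Binding by either preparation shows that the mutant can bind. Report both outcomes. The evidence is limited to one enzyme, so try both conditions on a small scale first.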